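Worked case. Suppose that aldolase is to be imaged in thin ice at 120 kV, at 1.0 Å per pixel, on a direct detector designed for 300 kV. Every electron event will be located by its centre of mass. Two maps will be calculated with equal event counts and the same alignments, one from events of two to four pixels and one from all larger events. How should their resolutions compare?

The procedure applies one estimator to signals of very different extent. More samples improve a mean position only if they fall evenly around the true one. When the additional samples lie mainly to one side, they add error, however precisely the mean is computed.

The additional samples here are the dim outer pixels of large events, which probably arise from backscattering. They draw the centre of mass away from the electron's entry point, in a different direction each time. The large-event map should therefore be distinctly worse. An analyst might conclude that these electrons are useless and throw away about a quarter of the dose.

Much of their information can be recovered. For events of five or more pixels at this voltage, choosing the brightest pixel clearly improves on the centre of mass. Distributing each count uniformly over its event improves the map further, to roughly an ångström better than centroiding. These are empirical findings from one detector model and need confirming on another. The gain for the complete dataset is much smaller, typically under 0.2 Å at fixed alignments.

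For the final map, retain both classes. Locate events below five pixels by sub-pixel centroid, add 1/N to each of the N pixels in every other event, and repeat the processing from motion correction.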